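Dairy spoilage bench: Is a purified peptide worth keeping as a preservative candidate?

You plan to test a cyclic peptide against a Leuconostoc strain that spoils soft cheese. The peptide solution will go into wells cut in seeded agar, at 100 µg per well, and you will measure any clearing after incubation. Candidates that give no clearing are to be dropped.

A blank here could make you discard a real antibiotic. One cyclic peptide inhibits Lysinibacillus sphaericus yet gives no zone at ten times its best dose. Nobody knows why, or whether your pairing behaves similarly.

Dilute one stock to 0.05, 0.5, 5, 50 and 100 µg per well, at constant volume, with triplicates and a solvent control. If zones decline, add intermediate doses to find both ends of the active range, and repeat the blanks beside an active dilution. Drop the candidate as inactive in this assay only if every dose is blank.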